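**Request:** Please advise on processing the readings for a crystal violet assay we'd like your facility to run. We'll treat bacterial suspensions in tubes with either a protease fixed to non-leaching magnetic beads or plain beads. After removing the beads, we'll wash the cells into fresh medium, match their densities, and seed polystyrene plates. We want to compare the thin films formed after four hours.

**Reply:** With any treatment that might itself take up stain, we ask whether sterile wells will reflect the background in inoculated ones. Added protein can stain more without bacteria, probably by coating the well, so subtracting it may give a false reduction in biofilm.

That requires the added protein to be in the plate. Your enzyme leaves with the beads, and both sets of cells arrive in the same fresh medium.

We'll therefore follow our routine. Sterile wells of that medium will be incubated, rinsed and stained alongside the cultures. We'll subtract their mean from each reading and compare the two treatments across independent preparations.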